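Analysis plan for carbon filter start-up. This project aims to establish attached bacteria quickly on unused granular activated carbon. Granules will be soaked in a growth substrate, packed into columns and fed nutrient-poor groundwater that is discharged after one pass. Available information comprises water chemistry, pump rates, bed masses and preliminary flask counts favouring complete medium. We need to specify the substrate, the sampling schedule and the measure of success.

Substrate choice will rest on the total minerals delivered to each bed. Flask rankings will not decide it, because a closed vessel exhausts its nitrogen and phosphorus and so rewards LB for containing them. Flow replenishes both while sucrose stays adsorbed, which can make sucrose several times more productive.

1. We will calculate eight-day nitrogen and phosphorus supply per gram as concentration × flow × time ÷ dry carbon mass.

2. We will compare these totals with 1.2 mg nitrogen and 0.26 mg phosphorus, the demand for 10 mg substrate carbon at a molar C:N:P ratio of 100:10:1. This probably overstates demand because it assumes complete consumption. Sucrose will be used unless supply falls far short, in which case we will raise the flow or compare it with LB in small flowing columns. Acetate adsorbs poorly and glucose readily desorbs, so both are excluded.

3. Each dry gram will be shaken in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Uptake will be calculated as the fall in dissolved organic carbon concentration × volume ÷ dry mass, with a target near 10 mg carbon per gram.

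4. Granules will be rinsed briefly and packed beside an unloaded control. The groundwater will provide both inoculum and minerals.

5. The main harvest will be on day eight. Because that peak is only approximately known, we will also sample on days four and sixteen.

6. Success will be judged by attached cells per dry gram relative to the control, using sonication and flow cytometry. Extraction will be identical throughout, since one sonication may miss more than half the cells.

We expect a low-diversity biofilm, generally sparser than a mature filter's, whose advantage fades by about two months. Evidence for the ranking is narrow, so it will be rechecked if either mineral is almost absent or water is recirculated.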